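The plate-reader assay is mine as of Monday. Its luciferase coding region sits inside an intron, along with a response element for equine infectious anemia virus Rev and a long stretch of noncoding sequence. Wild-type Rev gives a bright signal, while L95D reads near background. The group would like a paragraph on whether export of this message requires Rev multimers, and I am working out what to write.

Light appears in these wells after Rev enters the nucleus, binds the unspliced message and brings it out for translation. A break anywhere gives darkness. L95D damages nuclear localization besides self-association, so its dark wells would be expected even if multimers were unnecessary.

To ask whether they are dispensable, I'll remake L95D with an SV40 nuclear localization signal at its C-terminal end. I shouldn't expect full activity, since localization returns incompletely. E109K would give a cleaner explanation for any drop because it localizes normally, but it still self-associates somewhat. Either needs staining and co-immunoprecipitation in our cells.

This approach hasn't been validated with luciferase, so I'll check the light against cytoplasmic, nuclear and total RNA, over a dose series with wild-type and Rev-free wells. Short and long control transcripts go alongside. Dependence requires a deficit clearly worse than the short one's.

That noncoding stretch counts too, since longer messages tend to rely more on multimers. I could vary it while preserving luciferase and the single response element. Until then, my paragraph can speak only for this construct.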